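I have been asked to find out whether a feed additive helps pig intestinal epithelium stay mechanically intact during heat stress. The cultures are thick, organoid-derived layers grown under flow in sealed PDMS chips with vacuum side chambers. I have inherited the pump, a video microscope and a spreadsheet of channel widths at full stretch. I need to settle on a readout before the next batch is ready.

Those widths mostly reflect PDMS stiffness. Soft tissue can still slow recoil appreciably, so I need movies. I will release a steady stretch abruptly and fit ε(t) = ε_rest + A·exp(−t/τ_c) after any immediate jump, before and after heating, always filming at the same temperature. Then I will strip each chip with trypsin and repeat with the pneumatics untouched. Protection should keep τ_c from sinking toward that bare value. Evidence across labs is mixed and pig cultures may differ, so first I must see healthy and stripped chips separate beyond their scatter.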